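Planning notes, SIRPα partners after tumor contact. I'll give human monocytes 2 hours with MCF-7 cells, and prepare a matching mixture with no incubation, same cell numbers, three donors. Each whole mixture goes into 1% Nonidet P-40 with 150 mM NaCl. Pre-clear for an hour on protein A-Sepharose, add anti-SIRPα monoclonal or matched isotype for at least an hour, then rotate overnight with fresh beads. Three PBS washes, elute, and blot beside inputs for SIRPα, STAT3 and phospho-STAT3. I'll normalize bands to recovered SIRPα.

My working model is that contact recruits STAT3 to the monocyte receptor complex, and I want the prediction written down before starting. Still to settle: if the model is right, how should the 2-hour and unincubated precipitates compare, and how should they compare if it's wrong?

Your STAT3 band will report whatever STAT3 stays on the beads, whichever cell it came from. MCF-7 cells contribute plenty, so some could stick to the antibody or Sepharose without involving SIRPα. To mimic recruitment, though, that background would have to rise with incubation and favor the specific antibody. Both mixtures contain the same tumor cells, you pre-clear, and the isotype would reveal any increase in general stickiness, so this is unlikely to mislead you.

Proteins could also associate during the overnight incubation. The unincubated mixture has the same opportunity, which covers binding caused simply by pooling the lysates. It doesn't exclude binding after lysis that depends on a contact-induced modification, but that is a less likely explanation in dilute lysate.

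The phospho-STAT3 band needs more care, because co-culture could phosphorylate STAT3 that was already bound, raising the signal without any recruitment. Total STAT3 per recovered SIRPα should therefore decide the question. Keep the lysates cold with phosphatase and protease inhibitors so that any phosphorylation-dependent binding survives.

If your model is right, the 2-hour precipitate should contain more STAT3 per SIRPα than the unincubated one, clearly above isotype and beyond any change in input STAT3. Phospho-STAT3 should rise too if the recruited pool is activated, and the unincubated lane may show a basal band. If the model is wrong, the total STAT3 ratio should be about the same or lower at 2 hours, with both samples at isotype level if there is no stable association, or both above it if association is constitutive. Input phospho-STAT3 could rise either way. A specific increase would support co-culture-induced association with the SIRPα complex, though not necessarily direct binding.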